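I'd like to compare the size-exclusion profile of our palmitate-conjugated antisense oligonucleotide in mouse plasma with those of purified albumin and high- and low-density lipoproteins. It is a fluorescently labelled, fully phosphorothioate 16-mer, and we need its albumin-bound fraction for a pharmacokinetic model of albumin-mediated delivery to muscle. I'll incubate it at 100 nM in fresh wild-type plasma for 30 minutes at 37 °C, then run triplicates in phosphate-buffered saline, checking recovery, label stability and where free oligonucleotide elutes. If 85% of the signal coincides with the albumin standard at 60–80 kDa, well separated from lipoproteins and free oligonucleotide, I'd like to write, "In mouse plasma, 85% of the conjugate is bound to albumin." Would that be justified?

The proposed sentence turns an elution position into the identity of a binding partner, so the question is what else could put signal there. The recovery, label stability and free oligonucleotide checks address column losses, detached dye and unbound conjugate. The stated separation also excludes intact lipoproteins. Dissociation during the run could distort the proportions, although a discrete peak with little trailing would make that less concerning.

Assigning such a peak to albumin is reasonable for a simple fatty acid, because albumin is its dominant carrier in that size range. This molecule, however, also has a fully phosphorothioate backbone, which binds many plasma proteins independently of palmitate. Some, including histidine-rich glycoprotein, can elute near albumin, and the column cannot be relied on to separate them.

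Albumin's abundance might seem to settle the matter, but binding depends on concentration divided by dissociation constant. For illustration, albumin at 500 µM with a 5 µM constant would compete only equally with a protein at 1 µM with a 10 nM constant. With just 100 nM conjugate, that minor protein would be far from saturated. Dilution on the column would further favour whichever complex dissociates more slowly. Purified albumin can show that binding is possible, but not that albumin wins in plasma. The error would matter, since the model would credit albumin with delivering material carried by something else.

The sentence would therefore not be justified. I would report that "85% of recovered fluorescence co-eluted with albumin on size-exclusion chromatography of mouse plasma." Before assigning an albumin fraction, immunodeplete albumin from the collected peak and measure how much signal leaves with it, using control-antibody beads in parallel and confirming depletion. Because the conjugate can redistribute during separation, that result should enter the model as an estimate, not an exact equilibrium fraction.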